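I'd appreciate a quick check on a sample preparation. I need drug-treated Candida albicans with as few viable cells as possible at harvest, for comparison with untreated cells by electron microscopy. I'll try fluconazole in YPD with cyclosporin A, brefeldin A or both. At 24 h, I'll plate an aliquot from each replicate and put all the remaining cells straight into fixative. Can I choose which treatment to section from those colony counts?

Yes, choose on the 24 h counts. They mislead when people use them to predict lasting killing, because fluconazole with cyclosporin allows regrowth by 72 h while fluconazole with brefeldin stays suppressive. That question needs a three-day ranking. Your cells go into fixative at 24 h, so the aliquot describes exactly the population you will image.

Start the cultures at equal density, wash each aliquot, and plate it undiluted and in serial dilutions on drug-free agar. Then section the treatment with the lowest viable count at harvest.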